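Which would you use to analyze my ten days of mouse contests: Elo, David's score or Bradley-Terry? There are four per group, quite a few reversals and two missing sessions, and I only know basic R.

I'd use David's score. With four mice per group it is easy to calculate and explain, and it handles reversals and unequal numbers of contests. Leave the two missing sessions out, without filling anything in.

Make a spreadsheet with one row per contest and columns for date, group, winner and loser. For each group, build a four by four matrix of win counts, with winners in rows and losers in columns. Install and load the EloRating package, then run DS(mat, prop = "Dij"), which corrects for how often each pair met. If you build the matrix with table(), give winner and loser the same four factor levels, or a mouse that never wins will lose its row.

Given the reversals, calculate scores separately for the first and second halves too. If the order roughly holds, report the pooled scores. If only the top and bottom hold, treat the middle two as intermediate. Scores describe standing within a group, so they can't tell you who would win across cages.

Elo is better if you want to follow a lasting change in rank, although it depends on contest order and the k setting. Bradley-Terry is better for standard errors or testing predictors such as weight, but takes more R and needs bias reduction when a mouse always wins or loses.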